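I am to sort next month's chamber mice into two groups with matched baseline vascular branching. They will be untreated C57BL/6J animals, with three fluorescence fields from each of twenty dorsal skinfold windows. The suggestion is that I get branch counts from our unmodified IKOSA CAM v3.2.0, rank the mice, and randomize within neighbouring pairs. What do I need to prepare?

My pairs will only be as good as the counts behind them. On this kind of image the tool can give something like ten times a person's branch count, and I could miss that entirely by checking only length and the general look of the overlay. The probable culprits are thick vessels traced as netting and forks marked several times, though my counting rules would differ from its rules too. If so, a mouse might rank high simply for having broad veins.

Could I rescale? No, because dividing everything by one number leaves the ranking exactly as it was.

I will look at the fattest vessels first for junctions sitting inside them. Then I need my own counts. I will exclude capillaries throughout, trace each field, skeletonize it and count the junctions. Sixty fields at about twelve minutes each makes twelve hours. Sharing the job would introduce systematic differences between raters, so I will book two days, do them all myself, and pair the mice on my counts.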